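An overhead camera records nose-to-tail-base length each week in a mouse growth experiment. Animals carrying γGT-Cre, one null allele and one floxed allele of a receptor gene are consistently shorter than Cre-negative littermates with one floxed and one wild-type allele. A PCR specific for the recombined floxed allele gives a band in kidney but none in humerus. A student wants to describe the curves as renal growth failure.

**1. Does the humerus result exclude deletion in the structures the camera measures?**

No. The camera mostly measures the vertebral column, which comes from somites, whereas the humerus comes from lateral plate mesoderm. γGT-Cre can recombine in spine with long bone negative, and a camera cannot distinguish slow growth from a malformed backbone.

**2. What should the student do first?**

She should repeat the PCR on vertebrae and spinal cord from several mutants, check newborns for curly tails, and radiograph all genotypes for wedged or fused vertebrae. She should also measure limb length separately and add Cre-negative null/flox controls, since losing one copy everywhere could itself affect growth. Evidence for spinal deletion is too limited to predict this cross's outcome.

**3. If the spine is positive, could the kidney still contribute?**

Yes. The deletion may be harmless, or both causes may operate, but the curves cannot separate them. Short, excision-negative limbs with mineral and hormone disturbances would support a systemic effect. Reproducing the deficit with an independent proximal tubule driver would strengthen the renal attribution.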